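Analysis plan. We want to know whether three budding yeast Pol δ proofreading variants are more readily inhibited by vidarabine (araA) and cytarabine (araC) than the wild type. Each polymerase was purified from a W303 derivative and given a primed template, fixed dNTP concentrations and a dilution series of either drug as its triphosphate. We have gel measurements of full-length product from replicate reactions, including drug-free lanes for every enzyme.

Living yeast on suitable defined medium respond poorly to these drugs mainly because they barely add the first phosphate, so a growth assay would call for human adenosine kinase and deoxycytidine kinase. Our reactions received the triphosphates directly. No activation is needed, and the standard analysis applies.

We will subtract background, divide each signal by that enzyme's drug-free signal, and fit inhibition against log concentration. For each drug, we will report the ratio of variant to wild-type IC50 with a confidence interval, reading ratios clearly below one as greater sensitivity.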